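A microbiologist typing Staphylococcus aureus CC398 would naturally assume that an isolate without the standard livestock DNA markers came from people. Those markers, however, identify the animal lineage common in Europe and North America. A separate animal lineage in China lacks them, so pigs carrying it can seem to have been infected by humans.

The error has two stages. A test for one branch of a group is taken to cover the whole, and whatever it misses is then assigned, by elimination, to a different source.

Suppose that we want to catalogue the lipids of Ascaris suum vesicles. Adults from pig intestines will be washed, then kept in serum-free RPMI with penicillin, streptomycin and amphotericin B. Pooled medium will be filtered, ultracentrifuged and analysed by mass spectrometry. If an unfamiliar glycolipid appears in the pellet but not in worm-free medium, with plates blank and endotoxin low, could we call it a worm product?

This argument also assigns an origin by elimination, and is only as sound as the tests are broad. Colony growth and endotoxin are the standard markers, and mycoplasma is the lineage without them. It can arrive with gut worms, survive washing and these drugs, and pass through filtration into the vesicle pellet. Its membrane lipids would then be listed as the worm's, just as the pig isolates are listed as human. Worm-free medium cannot expose an organism that the worms bring in.

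The glycolipid's origin would thus remain open until mycoplasma had been addressed. Prepare the worms with 10 µg/mL ciprofloxacin in every wash and 5 µg/mL throughout culture, alongside the other drugs. Test each day's medium by mycoplasma PCR or an enzymatic luminescence kit, and extract lipids only from harvests that pass both this assay and plating.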